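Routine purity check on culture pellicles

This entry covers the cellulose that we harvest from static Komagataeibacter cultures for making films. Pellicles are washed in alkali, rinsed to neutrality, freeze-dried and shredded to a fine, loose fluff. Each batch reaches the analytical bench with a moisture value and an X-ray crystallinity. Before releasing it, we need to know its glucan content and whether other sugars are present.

Composition figures come from swelling cellulose in strong acid, hydrolysing it in dilute acid and measuring the dissolved sugars. Anything left solid goes uncounted, which is why coarse, agglomerated microcrystalline grades can need ball-milling and four hours of swelling. Our loose bacterial cellulose lacks those dense granules, so use the normal hour.

1. Weigh dry triplicates of about 5 mg accurately, because all results refer to this mass.
2. Mix in 50 µL of 72% (w/w) sulfuric acid, so that every fibre is wetted.
3. Allow one hour at room temperature to open the structure.
4. Carefully add 1.45 mL of water and autoclave for an hour at 121 °C. Include sugar standards to correct for destruction.
5. Centrifuge to reveal any solids, then analyse the liquid.
6. Calculate percent polymer as 100 × concentration × volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Factors of 0.90 for hexoses and 0.88 for pentoses subtract the added water.
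7. Confirm that the unscaled total is near 100%, which shows that the sample is accounted for, and record the results.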